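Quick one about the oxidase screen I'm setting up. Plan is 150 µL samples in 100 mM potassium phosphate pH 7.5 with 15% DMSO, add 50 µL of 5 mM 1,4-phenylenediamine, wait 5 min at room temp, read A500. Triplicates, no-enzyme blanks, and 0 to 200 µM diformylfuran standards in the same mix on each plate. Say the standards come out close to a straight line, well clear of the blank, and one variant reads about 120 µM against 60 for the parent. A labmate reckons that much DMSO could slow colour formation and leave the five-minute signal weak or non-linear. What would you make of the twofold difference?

Let's start with what makes the colour: the diamine condenses with diformylfuran to give conjugated imines. DMSO could alter that rate, and phosphate can influence imine formation too. But samples and standards share the buffer, the five minutes and the same DMSO, about 11% after addition. If slowing left the signal weak or curved, we'd see it in the standards. Ours are nearly straight and well clear of the blank, with 60 and 120 µM comfortably inside the range. We don't need the reaction to finish, provided timing matches.

Next we ask what else the diamine does. It oxidises to coloured products, and an oxidase brings peroxide that the standards lack. Our blanks cover air oxidation and colour from the starting substrate, but not that peroxide. To explain the gap, though, it would have to mimic 60 µM of product within five minutes. At roughly product-level concentrations and pH 7.5, uncatalysed peroxide oxidation is slow. A peroxidase or appreciable free copper would change that, but neither appears in the mix described. Any small peroxide contribution would also tend to follow turnover, so it would hardly invent a difference between equally productive enzymes.

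So we can take the result at face value: the variant has made about twice as much diformylfuran as the parent under these conditions, and the standards answer your labmate's concern. We'd carry it forward as a hit, normalising to enzyme amount before calling it twice the specific activity.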